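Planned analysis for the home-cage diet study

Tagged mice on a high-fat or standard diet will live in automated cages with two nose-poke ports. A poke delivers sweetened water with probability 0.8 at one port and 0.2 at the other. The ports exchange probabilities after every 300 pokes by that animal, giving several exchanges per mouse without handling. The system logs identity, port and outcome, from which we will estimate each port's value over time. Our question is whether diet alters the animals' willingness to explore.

Rationale. The share of pokes at the lower-valued port will not be taken as exploration on its own. Each long block builds a port habit that can survive dozens of pokes after the value estimates have changed order. A diet that only strengthened habit would therefore raise that share. Starting the count at the crossover would retain exactly the pokes in question.

Labelling. For each exchange, "old" will be the port the mouse preferred late in the preceding block, and "new" will be the other. Values, Q, will be read before each poke.

Direction. We will report the proportion of old choices when Q(old) < Q(new) and of new choices when Q(new) < Q(old), each with its denominator. Habit inflates the former. The latter runs counter to habit, although opportunities will be scarce and rapid relearning can contribute.

Baseline. The main descriptive comparison will be the lower-value rate during stable performance before the first exchange, when habit supports the better port. Later plateaus may carry earlier habits. A general rise in randomness predicts a diet difference both at baseline and after exchanges. A difference limited to returns to old, especially repeated dry pokes, will be read as habit or slow relearning.

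Model. Each port will have a choice trace, set to zero at entry and carried across blocks: H ← H + η(c − H), where c is 1 for the poked port and otherwise 0. We will fit the full record with P(old) = logistic(βΔQ + κΔH), where Δ is old minus new. The rate η will be estimated so that slow habits can be captured. Cross-validation will compare hierarchical models in which diet changes β, κ or learning rates. Reduced β indicates greater randomness, and increased κ indicates stronger habit.

Reporting rule. Because this approach is reasoned but unvalidated, we will apply all of it to simulated cohorts on our schedule that differ solely in habit or solely in randomness. Unless it tells them apart, we will call the outcome a "lower-value choice rate" and present both accounts.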